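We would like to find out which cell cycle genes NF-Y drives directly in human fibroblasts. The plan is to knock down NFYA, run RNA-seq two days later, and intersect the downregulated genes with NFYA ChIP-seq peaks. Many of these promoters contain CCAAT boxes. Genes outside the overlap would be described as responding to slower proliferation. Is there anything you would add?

The genes to watch are those that have a CCAAT box and respond to knockdown but fall outside your overlap. ChIP can leave occupied sites undetected, and human NF-Y motifs can carry UV footprints where there is no peak. Whether those footprints disappear on losing NF-Y has yet to be shown, so you would need that control.

Begin by scoring your peaks against independently established NF-Y targets. If many are missing, an absent peak says little. Then check those targets and your responsive CCAAT genes in another good ChIP dataset, which may recover many of them. A second negative still leaves binding possible, so retain responsive genes with proximal boxes as candidates.

If established targets keep going undetected, mutate the boxes or footprint them. For footprinting, map UV-induced pyrimidine dimers by CPD-seq in cells and naked DNA, capturing your promoters to get enough depth. Train a classifier on normalized differences at known bound and presumed unbound boxes, score the candidates, and check that depleting NFYA removes the signal. Don't attribute any candidate to slower proliferation just because it lacks a peak.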